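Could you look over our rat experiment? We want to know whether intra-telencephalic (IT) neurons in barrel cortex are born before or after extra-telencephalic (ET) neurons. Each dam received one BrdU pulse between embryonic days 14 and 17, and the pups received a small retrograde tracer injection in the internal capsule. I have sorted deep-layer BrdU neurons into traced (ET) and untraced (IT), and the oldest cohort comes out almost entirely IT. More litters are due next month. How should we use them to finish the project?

Use them to label IT neurons directly. In mice, small capsule injections mainly capture neurons born on embryonic day 13.5 and miss those born a day earlier, which are not callosally labeled either. If rats behave similarly, your scoring makes the oldest cohort IT by default and could reverse the birth order.

Immature IT neurons broadly send axons into the corpus callosum, so saturate that tract with 0.5% fluorescent cholera toxin B before pruning. The mouse recipe uses two sites of about 460 nl each on postnatal day 5, with analysis of the opposite hemisphere on day 10. Its transfer to rats needs validation, so pilot the age, volume and coordinates, checking confinement to the tract after two hours.

Reject brains unless most upper-layer neurons are labeled. For each layer and pulse date, divide callosally labeled BrdU neurons by all excitatory BrdU neurons to obtain the IT fraction. Give some pups a second color subcortically, expecting almost no overlap. Report cells with neither color separately, and stain them for TLE4.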